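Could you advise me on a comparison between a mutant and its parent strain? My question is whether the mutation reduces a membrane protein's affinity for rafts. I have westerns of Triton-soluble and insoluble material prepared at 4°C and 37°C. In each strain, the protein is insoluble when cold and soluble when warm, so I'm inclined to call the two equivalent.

These bands arise because warming lets detergent release the protein, with weaker associations yielding sooner. Your samples lie on either side of that transition, where very different strains can look identical.

Measure within it. Test the parent at several temperatures around 20°C, which is only a lightly tested starting value, and select the one where solubilization first appears. Extract both strains there with identical timing and tight temperature control. Use Welch's t-test on pellet/soluble ratios from three or more independent cultures each. A drop confined to this condition means the mutant's association persists but is weaker.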